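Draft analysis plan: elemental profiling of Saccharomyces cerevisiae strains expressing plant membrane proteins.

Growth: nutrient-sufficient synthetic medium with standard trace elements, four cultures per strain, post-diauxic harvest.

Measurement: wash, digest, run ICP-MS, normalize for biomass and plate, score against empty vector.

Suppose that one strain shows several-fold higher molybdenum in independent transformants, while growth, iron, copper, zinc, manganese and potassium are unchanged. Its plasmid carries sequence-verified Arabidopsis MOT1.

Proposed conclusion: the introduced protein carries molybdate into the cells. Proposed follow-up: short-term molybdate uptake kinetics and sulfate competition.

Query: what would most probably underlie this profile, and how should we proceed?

MOT1 is a molybdate transporter from the sulfate transporter family, so a selective rise in molybdenum is what I would expect if it works in yeast. Still, ICP-MS measures accumulated element, and there are a few other routes to that number.

A host mutation or a mistaken construct is unlikely with independent transformants and a verified sequence. Slower growth or a different physiological state at harvest could alter content per unit biomass, but growth is unchanged, and either that or a normalization error should also move some of the other five elements. General membrane leakiness fits poorly with normal potassium. Medium carried through the washes should affect the empty vector similarly, and I see little reason for it to track one plasmid at several-fold excess.

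The more interesting alternative is that the protein stimulates the yeast's own sulfate permeases, which can admit molybdate. Sulfur-sufficient medium should keep those largely repressed, and its sulfate greatly exceeds the trace molybdate competing for them. That makes this a much less economical explanation than transport by MOT1 itself. Increased demand is also implausible, because S. cerevisiae lacks the usual molybdenum cofactor enzymes. The protein might sit in a different membrane in yeast than in plants, but your conclusion makes no claim about its location in the plant.

The most probable cause is MOT1-mediated molybdate uptake, and I am fairly confident of that reading. Proceed with the short-term kinetics and sulfate competition against empty vector, as proposed. I would expect a saturable, high-affinity uptake component that is comparatively insensitive to sulfate.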